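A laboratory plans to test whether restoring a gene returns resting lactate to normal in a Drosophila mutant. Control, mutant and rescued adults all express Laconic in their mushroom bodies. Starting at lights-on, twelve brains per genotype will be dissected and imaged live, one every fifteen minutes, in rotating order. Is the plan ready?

The design pays heavily to keep specimens working, although it asks each for only one static value. Such costs are often avoidable, since a firmly held molecular state can persist when other activities stop. In splicing experiments, a protein complex locked onto RNA withstands a detergent widely expected to dislodge it.

Here the state of interest belongs to the sensor. Assuming that it cannot withstand fixation stretches sampling across nine hours. Rotation balances the genotypes, but any daily variation in lactate adds scatter and could hide a partial rescue.

The plan should be revised, because Laconic reports relative resting differences in briefly fixed brains, possibly through preservation of its conformation. Dissect all groups in PBS within a narrow window, moving each brain promptly into ice-cold 4% paraformaldehyde for 40 minutes. Image afterward, calculating YFP/CFP for each lobe. Include brains bathed beforehand in 40 mM lactate or PBS alone. Lactate must lower the ratio before any similarity between rescued and control flies is trusted.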